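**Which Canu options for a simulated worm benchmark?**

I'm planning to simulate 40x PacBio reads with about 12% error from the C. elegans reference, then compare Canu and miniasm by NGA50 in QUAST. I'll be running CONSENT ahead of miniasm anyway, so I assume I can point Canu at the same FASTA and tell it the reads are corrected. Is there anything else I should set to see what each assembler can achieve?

**Accepted answer**

Point Canu at the simulator's original output instead:

`canu -p worm -d worm genomeSize=100m -pacbio simulated.fastq`

In old versions the flag is `-pacbio-raw`. Either way, Canu then does its own correcting. On simulated C. elegans reads, swapping that step for CONSENT makes NGA50 more than ten times worse, so your benchmark would mostly measure a bad pairing of tools. Nobody has pinned down why, but raw input avoids the loss.

You could easily miss it, too. Miniasm does much better with that same FASTA, and an assembly can add up to nearly 100 Mb while being badly fragmented. Look at QUAST's total length and its length in contigs over 50 kb to catch outright collapse, then use NGA50 for contiguity.

Keep your CONSENT plus miniasm run, but add miniasm on the original reads followed by Racon, because correction beforehand sometimes breaks up miniasm contigs as well. Expect Canu from raw reads to beat CONSENT plus miniasm on this simulation. Report the three as whole pipelines, with mismatch and indel rates beside each NGA50.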